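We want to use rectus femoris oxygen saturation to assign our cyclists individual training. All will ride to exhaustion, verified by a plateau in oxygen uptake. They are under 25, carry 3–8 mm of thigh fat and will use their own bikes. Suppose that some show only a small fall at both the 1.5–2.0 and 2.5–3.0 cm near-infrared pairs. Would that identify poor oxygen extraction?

Most people would ask whether those riders quit early, but your plateau criterion covers that. My concern is that both versions of your measurement contain the same ingredient, and an artifact that comes with an ingredient repeats wherever it goes. Fly geneticists meet this when different constructs carrying one enhancer fragment all disrupt a behaviour, for reasons still unknown.

Your recurring ingredient is fat. It desaturates less than muscle and probably damps both signals, so you could prescribe training for a deficit that isn't there.

Even in lean riders, two matching pairs don't show that this damping is minor. Slope methods cancel skin-thin absorbers, but millimetres of fat stay in the sampled volume. Before labelling anyone, measure thickness at each probe site and fit each pair's fall against it across the squad. Check for higher total hemoglobin at the long pair, which points to layering. If small falls go with thicker fat, compare riders only after accounting for thickness.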